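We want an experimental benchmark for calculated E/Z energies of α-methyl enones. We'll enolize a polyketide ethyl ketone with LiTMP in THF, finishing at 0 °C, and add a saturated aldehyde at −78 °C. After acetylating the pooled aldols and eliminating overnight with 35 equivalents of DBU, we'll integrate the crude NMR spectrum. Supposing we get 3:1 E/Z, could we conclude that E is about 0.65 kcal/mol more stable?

Enrichment of one alkene on the final column would be the usual objection, but you are measuring before purification.

The difficulty lies in reading a product ratio as an equilibrium constant. An equilibrium is independent of the path taken to it, whereas products that don't interconvert freely can reflect the mixture of precursors from which they came.

Your path includes an enolate at 0 °C. Warming may reorganise it and produce aldol diastereomers with different elimination preferences, though nobody has proved that account. On the few related ketones known, about 3:1 is just what enolization above −30 °C gives. You could end up rejecting a sound calculation because of a bath temperature.

So no, that conclusion wouldn't follow. Enolization temperature can control the final geometry even after a night with excess DBU. Run two small batches with 2 equivalents of LiTMP and 30 minutes at −78 °C, then warm one to 0 °C and the other only to an internal −50 °C for 20 minutes. Recool and take both identically through elimination. The colder batch should be overwhelmingly E, which would show that these conditions don't equilibrate the isomers, so 3:1 cannot be taken as an equilibrium value. Calculate an energy only if separate E and Z samples can be brought to the same ratio.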